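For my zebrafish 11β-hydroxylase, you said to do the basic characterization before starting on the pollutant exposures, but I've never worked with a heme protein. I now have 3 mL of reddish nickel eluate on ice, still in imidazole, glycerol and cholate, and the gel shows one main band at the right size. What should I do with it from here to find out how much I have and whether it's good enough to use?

Run an absolute spectrum and a reduced CO difference spectrum today, which together give a first estimate of how much intact P450 you have.

Spin the eluate, dilute 100 µL tenfold in buffer with glycerol and cholate, and scan from 250 to 700 nm against matching buffer. Imidazole binds the heme, so expect the main peak near 424 nm rather than 417. Add a few grains of fresh dithionite, record a baseline, bubble CO gently for 30 seconds in a hood, and rescan until the peak stops growing. Divide A450 minus A490 by 0.091 and multiply by ten for µM in a 1 cm cell, then by three for total nmol. Treat this as a minimum, since only reduced enzyme binds CO. Dithionite only partly reduces human CYP11B1, even with substrate, and yours may behave similarly.

A dominant 450 peak is good enough to proceed. A large 420 peak suggests damaged enzyme, but repeat with substrate added first, since CYP11B can decay during measurement.

Desalt the rest into 50 mM potassium phosphate, pH 7.4, with 20% glycerol and your current salt and cholate, because imidazole will interfere with pollutant binding. Remeasure, then snap freeze small aliquots for storage at −80 °C.

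On one thawed aliquot, check that 11-deoxycortisol shifts the peak toward 390 nm. If the shift is complete at about 400 µM steroid, divide A393 by 0.096 and multiply by your dilution for µM. This needs no reduction, so use it if the CO value is clearly lower with little 420 peak. Then confirm cortisol formation by HPLC, starting with 0.2 µM P450, 5 µM adrenodoxin, 0.5 µM adrenodoxin reductase, 100 µM substrate and 1 mM NADPH for 20 minutes at 28 °C, alongside a control without NADPH.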